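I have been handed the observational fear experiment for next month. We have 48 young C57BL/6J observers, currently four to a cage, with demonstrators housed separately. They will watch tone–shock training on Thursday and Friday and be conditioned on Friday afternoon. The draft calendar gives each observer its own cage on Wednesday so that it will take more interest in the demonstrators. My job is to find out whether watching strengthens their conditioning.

Wednesday's move is the thing I need to change. Brief isolation can raise social motivation, but in this strain, starting it just a day before observation tends to weaken the observer's own fear acquisition. Watching can roughly double later freezing, and I could lose part of that gain.

I will keep the foursomes stable for at least two weeks and transfer them intact to clean cages on Wednesday. Each observer gets five minutes in the chamber with one priming shock (0.5 mA, two seconds), then watches two demonstrators receive ten pairings each day. Waiting mice stay outside the room. On Thursday night, everyone sleeps with their usual cagemates. After Friday's viewing, I will allow about 15 minutes alone before five tones and five pairings.

My main outcome is the percentage of preshock tone time spent frozen on trials 7–10, compared with tone-only and unpaired controls housed and primed identically.

The housing evidence is limited and the mechanism unknown. If we want to verify the cost, I must cross housing with observation and test their interaction.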